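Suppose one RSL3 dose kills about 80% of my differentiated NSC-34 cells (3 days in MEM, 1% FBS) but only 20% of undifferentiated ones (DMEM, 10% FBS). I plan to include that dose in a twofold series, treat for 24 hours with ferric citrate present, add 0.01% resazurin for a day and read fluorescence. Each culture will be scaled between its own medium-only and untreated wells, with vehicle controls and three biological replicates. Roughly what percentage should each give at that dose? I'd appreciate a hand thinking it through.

Your cells meet RSL3 in quite different conditions. The differentiated ones have spent three days in low serum and have largely stopped dividing, while the others are well fed and cycling. In both, GPX4 is inhibited early, lipid peroxides build up, and susceptible cells rupture over hours. By the time resazurin arrives, most of those destined to die should be gone and unable to reduce it.

A differentiated survivor may reduce dye at a different rate from a dividing one, and the media may give different backgrounds. However, each is compared with untreated cells in the same state and medium, so those factors cancel. To create a fourfold gap without a survival difference, RSL3 would have to cut reducing activity by about three quarters in living differentiated cells specifically. That is unlikely, and your premise is that they really die.

The day in dye deserves more thought, because survivors keep metabolising, experience some dye stress and remain exposed to RSL3. Untreated cells share the dye stress, and GPX4 inhibition has already had a day to act, so I would expect only modest further drift. Crowded wells could also approach a fluorescence plateau, making partial killing look smaller. At roughly 400 µM, your resazurin is a large reservoir, although fluorescence can flatten before it runs out. That could push the undifferentiated reading towards 90% or above, but erasing the contrast would require even wells with a fifth of their cells to saturate, which is unlikely at ordinary subconfluent densities. An extra read at about four hours would reveal any compression.

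Expect roughly 20% of the untreated signal for differentiated cells and roughly 80% for undifferentiated cells, with the latter perhaps a little high. This assumes your killing figures apply with the same ferric citrate present, since newly added iron could lower both.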